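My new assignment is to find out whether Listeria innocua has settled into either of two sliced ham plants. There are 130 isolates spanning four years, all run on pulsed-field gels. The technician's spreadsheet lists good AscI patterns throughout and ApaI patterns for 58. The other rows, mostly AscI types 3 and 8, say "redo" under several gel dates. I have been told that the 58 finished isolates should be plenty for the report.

The unfinished rows concentrate in two AscI types across different gel dates. A technical fault should follow a run, whereas this looks like clones that ApaI cannot type. Reporting only the 58 could omit the plants' longest residents and exaggerate diversity.

I will therefore group all 130 by indistinguishable AscI patterns, using Dice, UPGMA and 1.5% tolerance. Any "redo" lacking a controlled repeat gets one, with a fresh plug and a known ApaI-cutting strain alongside. Provided that strain cuts and the new plug works with AscI, another failure ends the repeats. I will enter "ApaI non-typeable" as the second half of the pulsotype, distinct from "not tested", and make sure the software retains those rows. Typeable isolates sharing their AscI pattern get flagged as possibly related.

Next I will look for recurrence over at least six months within each plant, labeling single-enzyme calls and allowing for reintroduction. Types 3 and 8 could each conceal several strains, so early and late representatives from wherever they occur will go for genome sequencing.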